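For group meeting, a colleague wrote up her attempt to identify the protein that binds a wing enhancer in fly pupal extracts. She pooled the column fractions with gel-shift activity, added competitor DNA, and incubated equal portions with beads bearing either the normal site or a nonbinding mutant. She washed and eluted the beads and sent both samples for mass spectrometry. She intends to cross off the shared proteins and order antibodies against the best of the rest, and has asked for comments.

The most valuable change is to give each supernatant a second incubation, on fresh beads carrying the other sequence. Material left unbound by mutant beads should go to normal-site beads and become the test sample. Material left unbound by normal-site beads should go to mutant beads and become the control.

As performed, the experiment exposes both resins to the full load of sticky proteins and factor. The answer may therefore be lost among contaminants, or crossed off because a little bound the mutant. With the exchange, the first beads absorb much of the background and withdraw the factor from the control.

She should repeat it from her most active pupal stage, with matched DNA loading and washes. Since the benefit is not established across many factors, she should confirm that only the mutant-bead supernatant retains strong activity, and that only the final normal-site eluate shifts the probe.

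I would postpone the antibodies until she has ranked the new candidates by spectra and distinct peptides and rebuilt the shift from translated proteins, tried separately and together.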